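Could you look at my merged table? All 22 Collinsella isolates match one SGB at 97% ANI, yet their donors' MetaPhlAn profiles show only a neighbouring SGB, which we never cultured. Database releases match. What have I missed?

I can't see the table here, but these are probably the same organism labelled differently. Collinsella has many closely related SGBs, and whole-genome ANI and MetaPhlAn's markers can disagree across an entire bin, even within one release.

Run a few isolates' own reads, real or simulated, through MetaPhlAn with the donors' settings.

- If they return the neighbour, that confirms it. Profile all 22 and merge on that label, keeping the ANI assignment alongside. Compare ANI against both SGBs too, since both may exceed 95%.
- If they return the original SGB, check your join against the raw profiles. If that is sound, you may have cultured a minority population, which you can test by mapping donor reads competitively against both genomes.

I wouldn't try culturing the neighbour until you've checked. Before merging again, profile a few isolates from each remaining bin too, even strong matches, though most should agree.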